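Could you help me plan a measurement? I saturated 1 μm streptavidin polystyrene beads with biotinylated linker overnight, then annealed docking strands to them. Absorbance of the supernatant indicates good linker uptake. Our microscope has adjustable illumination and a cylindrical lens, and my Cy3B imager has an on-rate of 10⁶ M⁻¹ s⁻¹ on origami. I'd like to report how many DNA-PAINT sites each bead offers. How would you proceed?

Binding events arise only at sites that imagers can reach, and on beads like yours these can be a thousandfold fewer than nominal capacity. Plan for hundreds per bead. Absorbance cannot establish accessibility. Evidence for the shortfall covers one product and its cause is untested, so measure yours.

1. Record whole beads with HILO illumination and the cylindrical lens, since TIRF sees only their bottoms.
2. Start with 500 pM imager, 100 ms frames and 30 minutes. Expected events per site are n = k_on × c × t = 0.9. Dilute if spots overlap.
3. Find beads by autofluorescence, isolate their clouds with DBSCAN, and exclude misshapen ones.
4. Merge consecutive localizations into events, splitting groups farther apart than the mean lateral uncertainty.
5. Simulate event counts E for different site numbers N using your imager's kinetics, then invert for each bead. Expect N ≈ E/n.

Check that half the movie and another concentration give similar counts, and that noncomplementary beads give far fewer events. Report the distribution as origami-equivalent accessible sites, along with the fraction of beads indistinguishable from background.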